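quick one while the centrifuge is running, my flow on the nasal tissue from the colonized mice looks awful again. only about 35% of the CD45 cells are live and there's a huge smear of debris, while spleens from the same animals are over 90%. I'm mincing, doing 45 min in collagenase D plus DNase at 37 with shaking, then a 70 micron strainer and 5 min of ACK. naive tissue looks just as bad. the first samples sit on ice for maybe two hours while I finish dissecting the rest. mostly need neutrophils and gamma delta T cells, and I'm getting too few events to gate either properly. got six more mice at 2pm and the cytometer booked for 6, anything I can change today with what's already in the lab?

My best bet is that the digest is too harsh, with the two-hour wait and ACK adding to it. Today, cut it to 20 to 25 minutes with gentle rocking, using about 1 mg/mL collagenase D plus DNase in RPMI with 2 to 5% FBS. Mince lightly and remove loose bone, which grinds cells during shaking.

Work in two batches of three, holding tissue intact in cold RPMI with 10% FBS and starting each digest promptly. Stop with cold FACS buffer containing 2 mM EDTA, rinse the strainer well, and spin at 350 g for 5 minutes. Skip ACK, or give a very red pellet 30 to 60 seconds. Skip Percoll too, since you can't afford the cell loss.

If you can spare one mouse, digest half its tissue and just mash the other half cold. Much better viability in the mashed half implicates the digest, and mashing can be your fallback for neutrophils, though it recovers fewer gamma delta cells.

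Some of that 35% may be debris binding antibody, so use Fc block and gate CD45 against side scatter before judging viability. Stain fixable viability dye in protein-free PBS, and set its gate on nasal cells, since they autofluoresce more than spleen. Refilter and acquire the whole tube, pooling pairs within a group if gamma deltas have been very scarce.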